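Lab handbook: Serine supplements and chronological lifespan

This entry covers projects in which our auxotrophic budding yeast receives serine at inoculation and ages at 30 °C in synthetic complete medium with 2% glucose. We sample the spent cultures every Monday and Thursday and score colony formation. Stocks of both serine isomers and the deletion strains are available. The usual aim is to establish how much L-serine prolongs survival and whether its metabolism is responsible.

1. Prepare untreated cultures and both isomers at 5, 10, 20 and 30 mM, in triplicate. Never let D-serine replace the untreated group. Expect it to be inactive at 5 mM but to give intermediate survival from about 10 mM.
2. Calculate differences in mean lifespan, with confidence intervals, at every dose. L minus untreated measures total benefit, D minus untreated measures control activity, and L minus D measures stereospecific advantage. The last alone understates the benefit whenever D helps.
3. Test D-serine on a serine auxotroph in dropout medium. Absent growth excludes only nutritional replacement.
4. Record pH and acetic acid separately, because they need not move together. Survival can improve at unchanged pH.
5. Test deletions where only L works, then raise the dose. A requirement for FSF1, for example, can disappear at high doses.
6. Give each mutant untreated and glucose-restricted groups, because it may already live longer or be unable to respond.
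7. Recheck the threshold after changing strain or medium, since the supporting evidence is limited. Add an osmolarity-matched control to assess solute effects.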